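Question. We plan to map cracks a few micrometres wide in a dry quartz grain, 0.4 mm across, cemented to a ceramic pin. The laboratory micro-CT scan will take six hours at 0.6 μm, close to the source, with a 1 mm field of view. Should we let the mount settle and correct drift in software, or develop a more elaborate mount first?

Model answer. The common worry at high magnification is that the sample will overrun the field, but this grain fits comfortably. More interesting is its long stay beside a warm source. Warming can displace an object or alter its shape, and realigning projections repairs only displacement.

Delicate tissue can blur and deform under these conditions, probably from radiant heat. That is why an embryo is supported in cocoa butter, which images smoothly although crystalline, and its tube is wrapped in reflective Mylar.

Such damage, however, requires material that yields under mild warming. Dry quartz neither softens nor sags, and a few degrees will expand this grain by far less than a voxel. Any movement of the pin carries the whole grain with it. We should therefore take the first course: let the temperature settle, scan, and apply the usual drift correction.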